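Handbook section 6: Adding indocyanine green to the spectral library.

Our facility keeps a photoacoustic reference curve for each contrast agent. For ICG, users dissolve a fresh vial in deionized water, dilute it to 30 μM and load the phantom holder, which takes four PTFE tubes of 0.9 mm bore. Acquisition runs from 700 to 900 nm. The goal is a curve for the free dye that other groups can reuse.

Most users would scan the dye alone, average the tube's center and divide by pulse energy. However, ICG adsorbs to PTFE, where apparent aggregation evens out its bands and moves the peak about 20 nm redward. That estimate has narrow support, so check each setup.

1. Match copper and nickel sulfate to the dye's peak absorbance, and take cuvette spectra of all three. The stable salts reveal instrument error.
2. Image all three with water in identical tubes, so conditions are comparable.
3. View the cross-sections first. A ring unique to ICG signals adsorption, whereas rings in every absorber suggest bandwidth or reconstruction effects.
4. Average each entire tube and subtract background to obtain S(λ), because central regions miss wall-bound dye.
5. Apply P(λ) = S(λ) × A_copper(λ) / S_copper(λ), with A the cuvette absorbance, to remove the system response.
6. Compare nickel with its cuvette curve, since copper agrees automatically. If only ICG disagrees, investigate the dye and container.
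7. Reject a ringed, shifted measurement, because it misrepresents free dye. Test other tubing until you obtain a filled disc and cuvette agreement.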